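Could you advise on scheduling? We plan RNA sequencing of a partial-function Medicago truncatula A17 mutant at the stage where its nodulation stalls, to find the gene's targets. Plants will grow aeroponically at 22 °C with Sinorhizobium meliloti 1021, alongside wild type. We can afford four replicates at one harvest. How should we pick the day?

Your date will rest on a stall defined with one customary partner. Standard organisms bring limitations of their own, which can pass for those of the thing under study. An antiviral can fail in the usual dengue mice, possibly because they lack interferon signaling that it needs.

Your counterpart is 1021, a suboptimal partner for A17. For unknown reasons it can exaggerate a weak allele's early delay while wild type stays on schedule. If yours responds that way, you could harvest too soon and miss later targets.

Compare strains before choosing a stage. Run a pilot with both genotypes, using 1021 and the highly compatible S. medicae WSM419 at equal density. Count primordia, white nodules and pink nodules around days 4, 10 and 18, and book the harvest for a stage that is impaired with both.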